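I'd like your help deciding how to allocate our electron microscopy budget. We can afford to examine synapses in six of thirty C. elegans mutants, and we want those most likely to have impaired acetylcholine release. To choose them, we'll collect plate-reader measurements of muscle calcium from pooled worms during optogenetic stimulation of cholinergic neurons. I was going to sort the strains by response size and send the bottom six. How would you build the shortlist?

Sorting by size could discard some of your best candidates. A severe fault in vesicle loading or priming can produce a full-sized peak that decays early. Meanwhile, a small response can come from a muscle receptor defect, and reduced release can even accompany a larger one, as in *unc-2(ra612)*.

Begin by checking that the decay of *unc-17(e113)* is distinguishable from wild-type variation. Use two wild-type pools, three replicates, and both normal and dimmed blue light.

Then collect 120 seconds of stimulation per strain. Correct for baseline and the blue-light offset, and keep both the raw peak and N(t) = ΔF(t)/ΔF(peak). If the control separates, try mean N(t) over 90–120 seconds as a ranking column, confirming it with new control wells.

Early decay won't identify the damaged step, because recycling mutants can share it, and its absence won't exclude a priming defect. Keep unflagged strains in reserve, and choose your six from those with reproducible changes in either measure, including early faders with ordinary peaks.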